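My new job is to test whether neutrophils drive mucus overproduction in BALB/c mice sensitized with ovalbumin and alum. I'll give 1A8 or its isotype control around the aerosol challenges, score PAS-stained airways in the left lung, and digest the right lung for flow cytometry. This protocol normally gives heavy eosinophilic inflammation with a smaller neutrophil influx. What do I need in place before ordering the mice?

I need eosinophil counts. In some eosinophil-rich lungs 1A8 lowers them too, so showing that neutrophils are gone isn't enough. Whether allergen models behave this way is unsettled, so I'll compare absolute counts between my groups. I'll gate CD11b-positive, Siglec-F-positive, CD11c-low cells with high side scatter, leaving Ly6G out because eosinophils can carry it. If they hold steady, the usual reading stands. If they fall, I'll add anti-CCR3 with its own isotype, verifying that it spares neutrophils and removes eosinophils at least as thoroughly. If only 1A8 then reduces mucus, I'll conclude that neutrophils contribute.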